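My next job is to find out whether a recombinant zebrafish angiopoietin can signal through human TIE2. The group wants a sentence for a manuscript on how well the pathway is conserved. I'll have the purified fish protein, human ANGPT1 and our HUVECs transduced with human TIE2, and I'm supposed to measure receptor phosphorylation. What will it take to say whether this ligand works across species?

Normally I'd pull down TIE2, blot for phosphotyrosine and read a faint band as a species barrier. The trouble is that mouse Angpt4 gives a low signal on that very blot and still activates TIE2 at the junctions of these cells. I don't know whether a fish ligand will do the same, but I can't rest the manuscript's claim on a faint band.

So I need to look at the junctions too.

1. I'll treat confluent cells with the fish protein at 500 ng/ml for one hour, next to ANGPT1 and unstimulated wells. I'll stay with the transduced cells and these conditions, because that is where imaging is known to pick up Angpt4.
2. I'll fix them and stain for total TIE2 and phospho-Tyr992 TIE2.
3. On confocal images, I'll outline a few hundred junctions for each condition, spread over repeat experiments. I must choose cells at random, or I'll drift toward bright spots.
4. I'll divide phosphorylated by total signal in each outline and compare with unstimulated cells. This is the comparison that matters most.
5. I'll blot sister cultures with the same phospho-Tyr992 antibody. The Angpt4 mismatch might come down to antibodies, so a matched blot could turn out to be enough.

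If both assays are positive, I can just blot from then on. If only the junctions respond, I'll report activity and continue by imaging.

If neither responds while ANGPT1 does, I'll give HUVEC spheroids in fibrin 500 ng/ml for 24 hours and look for larger lumens, again with both controls. Aprotinin stays out because it suppresses that response. I'd credit any enlargement to TIE2 only if knockdown suppressed it.

Should that be negative too, I'll write "inactive in HUVECs under these conditions", and I won't write "species-restricted" until I've seen the protein work on zebrafish cells.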